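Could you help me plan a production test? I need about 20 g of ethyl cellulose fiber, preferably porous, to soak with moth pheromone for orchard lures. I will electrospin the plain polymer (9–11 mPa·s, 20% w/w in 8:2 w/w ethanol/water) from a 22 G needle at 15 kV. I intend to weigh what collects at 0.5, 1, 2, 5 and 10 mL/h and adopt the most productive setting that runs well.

That series would wrongly suggest that your limit lies below 10 mL/h. You will see clogging and an unsteady cone as you approach that rate, yet your solution spins continuously at 150 mL/h. There it yields around 4 g of porous fiber in ten minutes, though the strands are thicker and a little weaker.

Replace your series with three ten-minute collections at 1, 30 and 150 mL/h. Place the collector 20 cm directly below the needle, because sideways spinning gives only the beginnings of pores even at the top rate. Use a fume hood at roughly 25 °C and 40% humidity. The jet may come and go at 30, but move on to 150 regardless, making sure your pump keeps up.

After drying, look for distinct, bead-free fibers under the microscope and a mass near four-fifths of the polymer delivered. Add the pheromone afterward as planned, since an altered solution might spin differently.

Should the mat be wet or fused, check your recipe and drop to 100 mL/h, with slow feeding as the last resort. If it passes, try one longer run at 150 before committing the whole batch.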